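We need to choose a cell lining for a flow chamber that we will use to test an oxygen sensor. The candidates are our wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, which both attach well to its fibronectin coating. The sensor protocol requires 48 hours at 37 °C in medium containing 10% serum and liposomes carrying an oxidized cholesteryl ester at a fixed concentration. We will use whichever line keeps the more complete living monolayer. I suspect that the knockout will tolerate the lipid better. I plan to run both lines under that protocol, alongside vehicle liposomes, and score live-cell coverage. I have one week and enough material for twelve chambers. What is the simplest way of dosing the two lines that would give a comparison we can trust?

What must this comparison predict? It must tell me which lining stays more complete under the sensor protocol, so that protocol already fixes the concentration, serum and duration.

Could equal concentrations give unequal doses? Yes, because TFEB and TFE3 regulate lysosomal function, and the knockout might take up or process liposomes differently. That would complicate a claim about intrinsic resistance, but a line that survives by taking up less lipid is just as useful to you.

What if one line has more cells sharing the lipid, or replaces its losses faster? I would expect the same during sensor testing, provided these chambers are prepared as the working ones will be. Adjusting the dose per cell would take me away from the conditions that matter.

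Could something besides the oxidized ester strip the monolayer? Both lines attach well to fibronectin, which makes poor initial adhesion an unlikely explanation. The vehicle chambers will reveal damage from flow or the carrier. Serum may bind some lipid, but it will do so in real use too.

Could the score mislead me? Attached dead cells would inflate simple confluence, but you are scoring live coverage. Normalizing to vehicle could favor a line that is equally patchy in both conditions, so I would decide on absolute coverage.

How would I dose them, then? I would give confluent monolayers of both lines the protocol concentration from one shared preparation, with the same volume and flow, for 48 hours. Two lines × two treatments × three chambers uses your twelve, with each chamber counting as one replicate.

I am confident that your plan is a fair test and expect it to reveal a large difference within the week. I am much less sure that the knockout will win, since weaker lysosomal stress responses could just as well hurt it.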